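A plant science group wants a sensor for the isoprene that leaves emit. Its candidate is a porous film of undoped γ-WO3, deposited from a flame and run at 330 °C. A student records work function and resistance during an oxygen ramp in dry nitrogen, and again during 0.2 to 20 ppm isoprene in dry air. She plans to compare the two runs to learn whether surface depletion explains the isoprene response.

**1. What must she establish before treating the oxygen ramp as a standard?**

Both R and φ must increase reversibly with oxygen, and ln R must be linear in φ. This form of WO3 can instead give a non-monotonic relation. One unproven explanation is that adsorbed oxygen molecules change surface dipoles without a matching resistance change.

**2. If the ramp fails, how can she still study transduction?**

She should display it without a line, because any forced fit would misassign the isoprene shifts. The isoprene run, at constant oxygen, may still follow ln(R/R_air) = Δφ/(mkT). If it does, its own slope is the better guide. Dividing the work function change per resistance decade by 120 meV gives m. A value near one is compatible with depletion control, whereas one far below suggests that band bending alone is insufficient.

**3. Would a straight isoprene line show that electron affinity stays fixed?**

No, because a dipole contribution proportional to band bending merely changes the slope. Lacking a validated reference, she should evaluate Δχ = Δφ − m_ref·kT·ln(R/R_air) across plausible m_ref values and state that she assumes an unchanged bulk.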